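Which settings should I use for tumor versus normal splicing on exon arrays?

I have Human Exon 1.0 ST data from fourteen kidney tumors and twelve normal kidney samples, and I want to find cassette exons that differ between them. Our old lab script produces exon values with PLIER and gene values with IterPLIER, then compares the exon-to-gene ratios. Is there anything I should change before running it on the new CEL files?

Switch both summaries to RMA. Your comparison amounts to SI = ΔE − ΔG on the log2 scale, which assumes that exons and genes register an expression change equally. IterPLIER tends to register more than PLIER, probably because it favors bright probesets. Your script would therefore report mostly skipping in genes raised in tumors and mostly inclusion in lowered genes, even after expression filtering.

Call `apt-probeset-summarize -a rma` once with core probesets (`-s`) and once with core meta-probesets (`-m`). The values come out as log2, so delete any offset or log step from the script.

Get detection calls by adding `-a dabg` and antigenomic probes to the exon run. Present means p < 0.05 in at least half a group. Use uniquely hybridizing exons present in either group, provided half or more of the gene's exons are present in each. Then test per-sample exon minus gene values.

Finally, verify that SI is nearly uncorrelated with ΔG. Skipping and inclusion splitting about 90:10, in opposite directions for raised and lowered genes, points to an artifact. Your favorite hits will still need RT-PCR.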